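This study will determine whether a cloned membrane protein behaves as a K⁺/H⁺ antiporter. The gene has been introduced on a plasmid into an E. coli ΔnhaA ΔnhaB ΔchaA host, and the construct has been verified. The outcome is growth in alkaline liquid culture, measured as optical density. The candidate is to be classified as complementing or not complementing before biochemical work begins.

The primary endpoint will be OD600 after 24 hours at 37 °C, at pH 8.0 with no added KCl. The customary 87 mM supplement is excluded because it lets negative controls grow at this pH, while compensating with pH 8.5 can suppress real positives. Earlier readings will not be scored, because rescue may follow a long lag.

The medium will contain 10 g/L tryptone, 5 g/L yeast extract and 100 mM HEPES–Tris, without added sodium or potassium salts or hydroxides. Inocula (1%) will come from unsupplemented pH 7.0 precultures at OD600 1.0.

A valid run requires growth of all strains at pH 7.0. At pH 8.0, a known K⁺/H⁺ antiporter must grow, while the empty vector and a Na⁺(Li⁺)-only antiporter must fail. These conditions have had little validation, so failed criteria will prompt small steps across pH 7.5–8.5, and the mildest discriminating value will be adopted.

A negative candidate will be retested with 87 mM KCl in case its affinity is low. A positive will require confirmation by acridine orange dequenching in everted vesicles with sodium-free KCl.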